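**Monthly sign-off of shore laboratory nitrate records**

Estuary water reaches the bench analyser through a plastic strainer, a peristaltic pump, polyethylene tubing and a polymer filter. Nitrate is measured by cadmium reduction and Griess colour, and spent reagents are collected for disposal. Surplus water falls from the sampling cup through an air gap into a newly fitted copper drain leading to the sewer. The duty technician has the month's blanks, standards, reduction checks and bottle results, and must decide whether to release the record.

1. Note where the new pipe sits, because copper matters when water contacts it before analysis. In that position it can remove much of the Griess signal from estuarine samples, apparently through Cu(I) attacking the diazonium intermediate. Here it touches only discarded water, beyond an air gap. Nothing it releases reaches the assay, so the ordinary sign-off applies and the drain can stay.
2. Check blanks and standards against the laboratory's limits, since these reveal contamination, ageing reagents and detector drift.
3. Calculate reduction efficiency as 100 × (nitrate response/nitrite response), using blank-corrected standards of equal concentration. An exhausted column converts too little nitrate and gives low results.
4. Review the bottle results against readings taken at the same times, as in any month, because this covers the whole sampling line.
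5. Flag pump stoppages and filter changes, since stale water or bubbles can distort those readings.
6. Release the record if these checks pass. The plumbing change calls for neither an adjustment nor additional testing.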